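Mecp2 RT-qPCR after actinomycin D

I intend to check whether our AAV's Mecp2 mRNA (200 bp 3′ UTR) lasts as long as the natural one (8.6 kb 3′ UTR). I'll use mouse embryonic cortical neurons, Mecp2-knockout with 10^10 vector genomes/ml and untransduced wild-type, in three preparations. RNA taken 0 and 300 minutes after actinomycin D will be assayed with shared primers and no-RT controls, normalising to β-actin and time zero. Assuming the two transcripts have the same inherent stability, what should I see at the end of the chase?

The two transcripts sit in hosts of different genotype, so a difference in decay machinery could masquerade as a UTR effect. For that to matter, MeCP2 loss would have to change turnover of this message appreciably relative to β-actin. That is unlikely here: MeCP2 acts mainly on transcription, which actinomycin D blocks, and the neurons making the viral mRNA are also having MeCP2 restored. Normalising to time zero removes differences in starting abundance.

At 300 minutes, you should therefore see about the same fraction remaining in both groups, within the scatter of your three preparations. For illustration, if both fell twofold relative to β-actin, each would read about 0.5.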